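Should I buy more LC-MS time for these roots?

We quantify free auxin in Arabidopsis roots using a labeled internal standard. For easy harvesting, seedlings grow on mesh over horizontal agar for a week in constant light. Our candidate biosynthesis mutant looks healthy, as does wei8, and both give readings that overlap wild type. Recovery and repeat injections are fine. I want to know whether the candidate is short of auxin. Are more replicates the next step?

Best answer: First find conditions in which your known mutant shows its defect. Good recovery validates the chemistry, but you are harvesting from conditions where weak auxin deficiency has little visible effect.

Put all three genotypes on each of several plates. Once the seeds are stratified and light-induced, rack the plates vertically at about 22°C. Give them three days of darkness and then four of continuous light, without laying them down. Orientation matters greatly. On flat plates this schedule shortens wei8 roots, but on vertical ones it severely disrupts gravitropism and causes meristem degeneration, as you might expect from wei8 tar2.

Photograph the plates and check some tips with propidium iodide. Wild type should point downward and remain organized. If wei8 does too, try other combinations of orientation and lighting and choose the one that best separates the controls. Harvest for LC-MS under that same regime and report it with your values.

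The evidence is mainly images of one mutant, so it promises no particular drop in extracted auxin. Run a small pilot to decide on replication.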